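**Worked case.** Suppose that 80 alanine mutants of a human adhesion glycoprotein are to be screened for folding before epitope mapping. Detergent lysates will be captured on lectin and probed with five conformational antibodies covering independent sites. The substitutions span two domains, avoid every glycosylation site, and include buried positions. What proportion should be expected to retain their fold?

Deleting a sugar attachment site needed for capture is the familiar concern, but the design leaves all of these intact.

Less obviously, the proportion is measured after the protein has left its normal surroundings. Any recovery procedure may change the molecules or sample them unevenly, so a pass rate can vary with the procedure.

Here that procedure is lysis and lectin capture, which can pass many more mutants than cell staining. The cause is unknown, and the gap may be large in one domain and absent in the other. No proportion or correction factor can therefore be given. The risk is that tolerance will be overestimated and damaged mutants admitted to the map.

Retained ELISA binding must be confirmed on membrane-associated protein. Titrate both assays on wild type, and repeat the panel by flow cytometry of fixed, permeabilized cells, including the ELISA passes. Among mutants expressing at 40% or more, flag those with all five antibodies below 50%. Replicate disagreements, and report for each domain the proportion retaining binding in both formats.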